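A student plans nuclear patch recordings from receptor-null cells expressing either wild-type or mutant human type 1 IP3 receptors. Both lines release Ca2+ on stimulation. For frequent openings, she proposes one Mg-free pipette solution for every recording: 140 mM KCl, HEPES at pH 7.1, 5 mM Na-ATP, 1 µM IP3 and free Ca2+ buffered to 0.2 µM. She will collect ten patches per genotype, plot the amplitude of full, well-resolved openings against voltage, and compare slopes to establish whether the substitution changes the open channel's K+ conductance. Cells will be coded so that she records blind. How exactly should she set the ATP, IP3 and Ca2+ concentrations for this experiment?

What does she actually need from these ligands? She needs enough openings to measure. Her result is the slope of open-channel current against voltage. ATP, IP3 and Ca2+ mainly set how often and how long the channel opens, so a difference in ligand sensitivity should leave that slope alone.

Could the mutant barely open in this solution? It releases Ca2+ in cells, so it is functional. The proposed mixture is also well suited to activating type 1 receptors, with Ca2+ below the inhibitory range. Fewer openings would cost recording time, and she would notice. Could brief events or substates make the conductance look smaller? They could, but she is measuring only full, well-resolved openings. The null background also rules out mixed tetramers with native subunits.

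Does anything in the solution alter the current itself? Divalent cations can reduce K+ current through this pore. But there is no Mg2+, and 0.2 µM free Ca2+ is far too little to matter. What about the sodium that comes with ATP? It adds roughly 10 mM or somewhat more of a permeant ion beside 140 mM K+. That may shift the absolute conductance slightly. It is the same for both genotypes, so I doubt it could create or hide a meaningful difference. Fitting slopes also removes any constant voltage offset.

Does ATP upset the Ca2+ buffering? It binds Ca2+, so it belongs in the usual calculation of free concentration. A modest error there would again change gating and leave amplitude essentially untouched.

I am confident that she can go ahead as proposed. She should use 5 mM Na-ATP, 1 µM IP3 and 0.2 µM free Ca2+ for every recording, with no separate titration for the mutant.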